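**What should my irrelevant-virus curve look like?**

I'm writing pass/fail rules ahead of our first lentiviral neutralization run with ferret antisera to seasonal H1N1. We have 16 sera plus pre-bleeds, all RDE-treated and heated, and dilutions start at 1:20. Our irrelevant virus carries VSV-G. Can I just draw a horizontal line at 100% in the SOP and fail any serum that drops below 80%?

**Best answer**

That rule could reject good samples, because VSV-G can be neutralized nonspecifically by ferret serum even after RDE and heat. Its curve may sag at 1:20 and climb back with dilution.

Start with RdPro, an envelope derived from RD114. Support for it is sparse, so pilot it beside VSV-G with several antisera and pre-bleeds, using your own cells, backbone and full dilution series. Express each background-subtracted signal relative to its own no-serum wells. Choose a control that stays near 100% without a dose trend, and only then set limits from the no-serum scatter.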